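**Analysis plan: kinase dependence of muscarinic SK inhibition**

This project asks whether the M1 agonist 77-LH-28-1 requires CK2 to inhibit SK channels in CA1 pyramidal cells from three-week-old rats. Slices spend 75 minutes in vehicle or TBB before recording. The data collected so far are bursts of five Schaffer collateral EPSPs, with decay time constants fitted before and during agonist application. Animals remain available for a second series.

EPSP decay depends on more than SK channels, and CK2 inhibitors can lengthen it even in apamin. A pretreated EPSP may thus barely respond to an agonist that still suppresses SK, and normalization would disguise this as blockade. Our primary outcome will therefore be apamin-sensitive current.

**Groups.** New slices will receive vehicle, 10 μM TBB, 10 μM TMCB (another CK2 inhibitor) or 100 nM Go6976 (a PKC inhibitor) for 75 minutes.

**Measurement.** Perforated-patch recordings in 1 μM TTX and 10 μM XE-991 will capture tails at −50 mV following 100 ms at +10 mV. Baseline will be followed by agonist, then 100 nM apamin.

**Inference.** Each cell contributes F = (I_agonist − I_apamin)/(I_baseline − I_apamin). We will report differences from vehicle with confidence intervals. CK2 dependence predicts that both CK2 inhibitors shift F toward 1. A null result will not exclude partial or spine-specific involvement.

**Existing data.** Because published findings vary, we will compare raw baseline decays and run 30-minute TBB wash-ins with and without apamin. Slowing in apamin will render any EPSP block inconclusive.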